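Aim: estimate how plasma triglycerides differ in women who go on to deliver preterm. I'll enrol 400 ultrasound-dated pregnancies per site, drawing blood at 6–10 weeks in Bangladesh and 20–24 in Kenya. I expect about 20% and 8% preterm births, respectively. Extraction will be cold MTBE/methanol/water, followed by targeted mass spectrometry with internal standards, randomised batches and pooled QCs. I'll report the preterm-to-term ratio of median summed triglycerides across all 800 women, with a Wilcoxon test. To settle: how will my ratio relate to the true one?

Your two outcome groups will contain different mixtures of early and later samples. You expect 80 preterm and 320 term births in Bangladesh, against 32 and 368 in Kenya. About 71% of preterm samples will therefore come from 6–10 weeks, compared with only 47% of term samples.

That matters because triglycerides climb substantially during pregnancy, and at 20–24 weeks are roughly one and a half times their early level or more. Your preterm group is enriched for women sampled while levels are low. Differences in diet, adiposity or fasting between the sites could add to or offset this, but they would have to cancel nearly the whole gestational rise to make pooling harmless.

For a rough estimate, suppose the medians are 1.0 mmol/l early and 1.6 later, with about 35% spread between women and no preterm difference at either site. The pooled medians would be around 1.13 for preterm and 1.29 for term, giving a ratio near 0.88 when the truth is 1. With 800 women, the Wilcoxon test would quite likely call that significant. Internal standards, randomised batches and pooled QCs cannot remove it, because the concentrations are being measured correctly.

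Your ratio will most likely fall below the true like-for-like ratio, by roughly 10–15%. No association would look like lower triglycerides in preterm pregnancies, and a real modest elevation could vanish or reverse. Calculate the ratio within each site, and combine them if they agree, using regression of log triglycerides on preterm status, site and gestational week at sampling, or a site-stratified rank test. If the two ratios differ, report them separately. Telling whether population or pregnancy stage explains that difference would require overlapping sampling windows at both sites.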